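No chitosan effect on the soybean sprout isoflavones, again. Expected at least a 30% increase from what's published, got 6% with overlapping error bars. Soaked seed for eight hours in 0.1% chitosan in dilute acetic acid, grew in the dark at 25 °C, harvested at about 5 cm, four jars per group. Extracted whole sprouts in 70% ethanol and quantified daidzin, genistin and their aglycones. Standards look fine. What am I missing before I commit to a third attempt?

My best bet is that you're missing the malonyl glucosides. Malonyldaidzin and malonylgenistin usually dominate in fresh sprouts, and they convert to your measured forms to a degree that depends on handling. Look in your old chromatograms for large unassigned peaks with isoflavone spectra between the glucosides and aglycones. Then hydrolyse retained extract with mild alkali, neutralise and rerun it to compare totals.

Next comes dilution by the cotyledons, whose large stored pool can hide a response elsewhere. Analyse cotyledons, hypocotyls and roots separately, by dry weight and per sprout, and harvest at a fixed age, since chitosan can alter growth.

The soak may also be eliciting very little, because chitosans vary considerably. Match the paper's molecular weight and deacetylation, dissolve it fully, adjust to about pH 5.5 and give controls the same acetate solution.

If the old extracts still show nothing, run a small pilot comparing your soak with a spray on day two or three, using 0.05, 0.1 and 0.2% and sampling 48 hours after spraying. Include 0.1 mM methyl jasmonate, housed separately, as a comparison elicitor. If only that works, change the chitosan, and if nothing does, try another cultivar. For the full repeat, use six to eight jars per group if jars vary by 15% or so, since four could miss a real effect.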